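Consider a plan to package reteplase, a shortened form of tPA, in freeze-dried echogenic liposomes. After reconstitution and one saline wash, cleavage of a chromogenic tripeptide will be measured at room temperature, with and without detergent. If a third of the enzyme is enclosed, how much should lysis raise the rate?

The arithmetic depends on the confined portion doing nothing, and measures that curb an activity often fail to abolish it. For example, a mutation meant to stop a chloride channel's slow closures leaves plenty, which are then misread as fast ones.

A perfect barrier would give a 50% rise. However, ordinary tPA can cleave small peptides while enclosed in such liposomes, so suspect a smaller rise, or none, which would be mistaken for poor loading. Results with tPA are themselves mixed, and reteplase needs its own test.

Add the protein inhibitor PAI-1 at fourfold molar excess, increasing it until inhibition levels off and free reteplase is essentially inactive. Repeat after five minutes in 0.5% Triton. Activity that escapes inhibition only in intact liposomes is the shielded enzyme you set out to measure. Divide it by the uninhibited intact rate, treating this as an underestimate if lysis itself uncovers more activity.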